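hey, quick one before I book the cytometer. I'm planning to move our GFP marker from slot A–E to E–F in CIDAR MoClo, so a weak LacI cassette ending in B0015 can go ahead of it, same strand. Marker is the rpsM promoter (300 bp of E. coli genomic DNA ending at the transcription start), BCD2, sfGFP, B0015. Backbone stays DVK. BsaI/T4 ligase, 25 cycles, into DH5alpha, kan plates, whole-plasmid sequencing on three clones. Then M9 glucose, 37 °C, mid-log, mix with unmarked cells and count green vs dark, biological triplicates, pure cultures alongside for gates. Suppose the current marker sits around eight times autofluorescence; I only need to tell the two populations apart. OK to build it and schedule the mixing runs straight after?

An eightfold signal gives you useful room, so the question is whether anything about the move could dim the marker enough to overlap with dark cells.

Changing slots swaps the four-base junctions and the upstream neighbour. That can matter for a minimal promoter, where flanking DNA sits beside the polymerase contacts. Here the new junction is about 300 bases from the transcription start, so the core promoter and its nearby upstream elements keep their native surroundings. The transcript's beginning should be unchanged, and BCD2 further buffers translation against context.

The upstream B0015 is similarly too distant to act as an accidental promoter element. It should stop most transcription from the weak LacI cassette, and any readthrough on the same strand would more likely add a little GFP than remove it. Supercoiling from a weak neighbour should also be modest. LacI itself has no intended operator in this marker, and weak expression should impose little burden. Two copies of B0015 create a direct repeat that could delete the marker, but DH5alpha is recA deficient, and whole-plasmid sequencing will catch rearranged clones.

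On the measurement side, rpsM activity follows growth rate, so keeping to mid-log matters, and you already do that. DH5alpha needs thiamine in M9, which I take to be part of your usual recipe. The backbone stays the same, so there is little reason to expect a large change in copy number, and sfGFP matures well at 37 °C. Even a twofold drop would leave roughly four times autofluorescence, which is usually separable if the peaks are reasonably tight. Your pure cultures will show the actual overlap and any dark fraction in the marked strain on the day.

Go ahead and build it, and book the mixing runs as planned. I am fairly confident that the risk of losing separation is low, because the promoter carries its own upstream context and you only need to classify cells, so a modest brightness shift would not matter.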